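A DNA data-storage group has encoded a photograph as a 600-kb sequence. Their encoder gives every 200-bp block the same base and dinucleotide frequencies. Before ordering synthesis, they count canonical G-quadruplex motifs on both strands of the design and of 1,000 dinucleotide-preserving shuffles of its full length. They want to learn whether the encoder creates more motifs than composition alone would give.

**When does full-length shuffling exaggerate enrichment?**

It does so when motifs occupy G-rich patches, as is common in low-GC genomes. Flattening those patches lowers the expected count, so shuffling within 1-kb windows is needed.

**Could that happen with this design?**

It could not, because every block has the same composition, leaving no kilobase-scale patches to flatten.

**How should the group finish the test?**

They should use their existing shuffles, taking p = (1 + shuffles with at least the design's count)/1,001. A small value indicates an excess beyond composition.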